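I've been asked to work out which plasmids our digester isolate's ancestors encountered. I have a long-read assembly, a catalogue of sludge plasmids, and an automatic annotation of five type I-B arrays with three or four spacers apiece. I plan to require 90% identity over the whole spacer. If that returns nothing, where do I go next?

"The whole spacer" means whatever a program decided after seeing a handful of repeats. A boundary estimated from so few examples is fragile: worn copies at the array ends probably shrink the consensus, and the leftover repeat gets labelled as spacer.

My threshold allows about four mismatches. Eight stray bases would bring about six, so even a perfect target would usually drop out, and I'd report no trace of plasmids that the arrays actually record. Loosening the threshold would invite chance matches.

So the next move, and really the first, is to see whether the spacers share an end. I'll orient each repeat family, line up its distinct spacers from either end, and score the commonest base per column. Any run of nearly fixed terminal columns goes back to the repeat, provided the internal repeats then agree. If both ends already vary and the repeats are full length, I'll leave them. Then I'll search at 90%.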